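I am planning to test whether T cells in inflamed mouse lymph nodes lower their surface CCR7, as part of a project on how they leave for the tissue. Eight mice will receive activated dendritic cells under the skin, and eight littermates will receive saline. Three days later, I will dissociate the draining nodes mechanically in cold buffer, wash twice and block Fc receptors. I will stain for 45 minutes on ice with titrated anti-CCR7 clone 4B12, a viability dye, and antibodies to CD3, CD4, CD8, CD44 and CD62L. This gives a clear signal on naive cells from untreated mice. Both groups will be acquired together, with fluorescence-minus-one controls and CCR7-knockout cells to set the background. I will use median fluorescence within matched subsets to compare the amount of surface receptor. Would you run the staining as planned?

Staining on ice suits a question about surface receptor. CCR7 is often stained at 37°C for a brighter signal, but warmth lets receptors internalize and recycle, so the cells could change during the measurement. You already have a clear cold signal and little reason to accept that risk. Mechanical dissociation avoids enzymatic damage to the epitope, knockout cells establish background, and matched subsets largely prevent a shift from naive to activated cells from posing as downregulation.

The remaining step in the argument is from antibody bound to receptor present. These cells come from tissue rich in CCL19 and CCL21, and some of their surface CCR7 will be occupied. Chemokines contact the extracellular parts of the receptor, where an antibody must also bind. Keeping everything cold slows both dissociation and internalization, so two washes may leave bound chemokine in place. Does 4B12 recognize occupied CCR7 as well as it recognizes the free receptor? I cannot be sure under your conditions, and a good signal on untreated cells does not settle it.

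This matters because your treatment can change occupancy. Activated dendritic cells make CCL19, and inflammation can also alter chemokine production by the node's stroma. If ligand hinders the antibody, greater occupancy would lower the median with no loss of surface receptor, producing just the result you expect. Lower occupancy could conceal a real loss. Your knockout and fluorescence-minus-one controls would look the same either way, and eight mice per group would simply reproduce the bias.

I would keep the cold protocol, but do one short test before injecting the mice. Incubate untreated cells on ice with saturating CCL19, CCL21 or buffer, then wash twice and stain exactly as planned. With internalization suppressed, a drop in signal would point to masking. If the medians agree, go ahead with good confidence. If they fall, hold the experiment until you have an antibody that passes this test, because 4B12 alone could not distinguish fewer receptors from occupied ones.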